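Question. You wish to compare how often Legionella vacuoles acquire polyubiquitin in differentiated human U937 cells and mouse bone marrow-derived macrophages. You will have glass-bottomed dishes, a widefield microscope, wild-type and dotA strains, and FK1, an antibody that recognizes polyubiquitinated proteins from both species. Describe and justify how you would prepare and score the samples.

Model answer. Species preference of the antibody is not a concern, since FK1 recognizes its target in both hosts.

The difficulty is that one structure must be detected against two potentially different backgrounds. Brighter surroundings conceal more objects, which then get recorded as negative. Here the background is cytosolic polyubiquitin, so U937 cells, if they stain strongly, could appear to recruit less than they do. Laboratories differ on whether this occurs, so it must be tested locally.

I would first stain intact cells, which usually works in both hosts and gives about 55–80% positive wild-type vacuoles. Using the same unsaturated exposure throughout, I would examine the cytosol and compare wild type with the dotA negative control. Given a clear distinction, I would score at least 100 vacuoles per replicate, setting the threshold from dotA.

Only if bright cytosol concealed the wild-type rings would I break the cells gently and stain vacuoles from the postnuclear supernatant. I would treat both hosts alike, and verify that isolation preserved the mouse score and left dotA negative.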